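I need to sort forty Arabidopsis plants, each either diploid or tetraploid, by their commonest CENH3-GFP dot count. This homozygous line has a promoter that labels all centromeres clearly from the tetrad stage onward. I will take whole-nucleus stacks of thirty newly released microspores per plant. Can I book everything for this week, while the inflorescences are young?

Missing dots outside the focal plane is no concern with full stacks.

Still, I'm reading fluorescence from material that can glow unaided, and that misleads if the contribution rivals the difference sought. Tissue matrix in gels loses enough of its own glow, possibly by oxidation, to conceal crosslinking.

My young spores may carry one autofluorescent dot until the mid-uninucleate stage. Reports conflict, so exact counting would call for a nontransgenic check and late uninucleate spores, whose decondensed nuclei are also the first that WOX2 labels.

But my promoter is already active, and I only need to distinguish five from ten. Six versus eleven sorts the plants identically. I'll book this week and classify each by its commonest count.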